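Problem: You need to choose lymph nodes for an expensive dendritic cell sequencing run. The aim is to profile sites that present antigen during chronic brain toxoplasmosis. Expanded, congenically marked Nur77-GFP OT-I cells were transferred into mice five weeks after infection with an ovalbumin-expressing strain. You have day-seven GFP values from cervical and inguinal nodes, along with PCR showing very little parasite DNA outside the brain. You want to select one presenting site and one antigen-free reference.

Establish antigen dependence by proliferation before selecting anything. A week after transfer, expanded cells can have the same GFP whether or not the parasite carries their antigen, even when complete dye dilution is around five times as common with it. Ranking nodes by GFP could therefore discard a useful site.

1. Set up time-matched recipients carrying either the ovalbumin strain or its parent. Uninfected animals would miss bystander division caused by inflammation.
2. Rest the expanded cells, note their starting GFP, and stain them with CellTrace Violet immediately before intravenous transfer.
3. Seven days later, process cervical nodes, inguinal nodes and brain separately.
4. Find donors by congenic marker, since the most divided cells have no dye left. Use unlabelled host CD8 cells to define full dilution.
5. Calculate F = 100 × fully diluted donors / all donors for every sample.
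6. Within each node type, subtract mean parental F from mean ovalbumin F. Repeat the experiment, include experiment as a block in the analysis, and shortlist nodes with a consistently positive difference.
7. Confirm that fully diluted donors accumulate in the brain only with antigen. High parental F points to culture-driven or bystander division.
8. Before committing to a site, harvest earlier or block node egress after homing, because cells may have divided elsewhere.

Do not designate the inguinal nodes as antigen-free. They can show as much dilution as cervical nodes, and low parasite DNA does not exclude antigen left from acute infection. For an ovalbumin-free reference, take the corresponding node from parental-infected mice, remembering that it may still present other parasite antigens.

The reporter failure is documented for only one model and time point, and its cause is unknown. GFP can inform your choice if it distinguishes the two infections in your hands.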